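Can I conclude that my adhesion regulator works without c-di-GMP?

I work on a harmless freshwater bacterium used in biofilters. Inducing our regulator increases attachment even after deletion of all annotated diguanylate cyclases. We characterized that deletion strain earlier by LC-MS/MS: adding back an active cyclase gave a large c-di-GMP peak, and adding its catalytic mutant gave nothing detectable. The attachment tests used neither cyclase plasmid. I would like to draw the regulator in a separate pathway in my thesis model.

Not yet, because you have not shown that the cells in your attachment tests lack c-di-GMP. Your nondetect came from cells expressing dead cyclase, which can suppress an otherwise near-wild-type pool. Without that plasmid, your regulator may have plenty of messenger to act through. This concern rests on one strain, with mixed findings elsewhere, so test it directly.

1. Most importantly, measure the deletion strain with empty vector under attachment conditions, with and without regulator induction. Include active cyclase, dead cyclase and empty-vector wild type. Match antibiotics, inducer and growth phase, and score attachment throughout, since dead proteins can affect phenotypes too.

2. Take the empty-vector deletion strain as baseline. Subtract it from active for the net expression effect, and from dead for the mutant's own effect. Active minus dead tests catalytic dependence but may overstate the increase.

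3. Report nondetects as upper bounds. If only the mutant is undetectable, baseline divided by detection limit gives its minimum fold reduction.

4. If there is a pool, search cyclase pseudogenes for intact catalytic domains after the stop or frameshift, and for alternative starts nearby. Restart or readthrough can leave these functional.

5. Express candidates as far as the intact ortholog's stop codon, with tags at both ends to detect fragments. Compare c-di-GMP against empty vector and a construct missing the catalytic domain.

6. Delete the positives and compare with the immediate parent, since overexpression proves only capability. Measure again, as other sources may persist, and retest your regulator.

7. Confirm with a riboswitch reporter at several times and conditions, including attached cells.

If the empty-vector strain stays undetectable with the regulator induced, write that attachment increases without detectable c-di-GMP accumulation, and give the limit. Otherwise, you have shown only that the deleted cyclases are dispensable for the effect.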